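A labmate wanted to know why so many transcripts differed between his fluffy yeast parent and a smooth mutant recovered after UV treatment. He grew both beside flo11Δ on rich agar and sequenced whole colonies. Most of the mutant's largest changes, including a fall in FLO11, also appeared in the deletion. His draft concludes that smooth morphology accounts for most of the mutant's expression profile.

The data show only that deleting FLO11 reproduces those changes. That deletion has wide effects, extending to its regulators TEC1 and MGA1, and a mutant repressing FLO11 may share them regardless of shape. Smoothness itself may contribute very little.

He should repeat the sequencing with two cis3Δ isolates added, verifying that they are smooth and keep most FLO11 expression, as backgrounds may differ. The equally smooth mutant with the weakest response gives his best morphology estimate. Shared changes missing from that strain should be reported as consistent with reduced Flo11.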